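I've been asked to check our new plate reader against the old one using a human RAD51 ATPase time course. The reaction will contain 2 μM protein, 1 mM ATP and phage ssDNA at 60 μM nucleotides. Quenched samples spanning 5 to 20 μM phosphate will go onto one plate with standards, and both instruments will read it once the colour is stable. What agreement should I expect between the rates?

The obvious worry is colour drifting between readings, but it will have stabilised before either is taken.

I also notice the tenfold surplus of DNA. More of an activator can give less activity, and RAD51 does slow once ssDNA rises well beyond three nucleotides per protomer. That misleads when one wants maximal turnover, or compares proteins that slow by different amounts. Wild type can then pass for a variant with little over half its activity, which is why such comparisons need stoichiometric DNA and a look at where each titration peaks.

Here, though, both instruments see the very same wells. Whatever the DNA does to the enzyme is finished before the plate enters either reader, so it cannot affect the ratio of their results. If both work properly, the rates should agree within reading error. I'll keep the recipe, calibrate each reader from the standards and compare slopes.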